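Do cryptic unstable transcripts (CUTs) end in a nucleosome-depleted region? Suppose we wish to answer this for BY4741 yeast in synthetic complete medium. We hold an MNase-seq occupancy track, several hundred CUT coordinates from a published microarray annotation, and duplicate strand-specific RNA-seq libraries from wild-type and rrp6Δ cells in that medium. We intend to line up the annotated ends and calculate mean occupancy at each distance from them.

Consider how the annotation arose. Loci entered it by appearing brighter in a mutant, which can reflect true stabilisation, noise or conditions peculiar to that experiment. If a fraction f are not CUTs in our cells, the mean at position x is

M(x) = (1 − f)C(x) + fN(x),

where C describes CUTs and N describes the others. If C is flat and N has a dip of depth d, as stable transcripts do, M has a dip of depth fd. A mild dip everywhere and a deep dip in one entry out of five can therefore give identical averages. Adding more entries from the same source does not reduce f.

To recover C, we must sort entries using evidence other than chromatin. The definition supplies it, because CUTs accumulate without Rrp6.

Read counts grow with depth, so express RNA coverage per ten million mapped reads and average the duplicates. Zeros would break a ratio, so use (mutant + 1)/(wild type + 1) per nucleotide. Accept sustained values of roughly two or more, and check nearby thresholds.

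Transcripts are continuous, so a hidden Markov model favouring long runs can also supply fresh calls. Remove rRNAs, snRNAs, snoRNAs and genotype artefacts, then bridge same-strand gaps up to 450 bp or a distance set by RT-PCR. Reject calls below 100 nucleotides or within the lowest third of nonzero mutant coverage. Pair calls with annotations overlapping at least 25% of either length.

Low counts pull the ratio towards one, so compare both groups' coverage and fold change. Only well-covered failures argue against membership, and even these may be degraded by other nucleases.

Now plot all, confirmed and unconfirmed entries in unscaled 500 bp windows around each end, beside coding and stable noncoding transcripts. The confirmed curve estimates C. Features concentrated in the remainder cannot be assigned to CUTs, while persistent ones require checks of neighbouring genes and nuclease bias.

Finally, boundary errors smooth C, so consult independently mapped ends and read flatness as no well-defined depletion. Empirical support is narrow and implies no mechanism, so repeat in another strain where possible.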